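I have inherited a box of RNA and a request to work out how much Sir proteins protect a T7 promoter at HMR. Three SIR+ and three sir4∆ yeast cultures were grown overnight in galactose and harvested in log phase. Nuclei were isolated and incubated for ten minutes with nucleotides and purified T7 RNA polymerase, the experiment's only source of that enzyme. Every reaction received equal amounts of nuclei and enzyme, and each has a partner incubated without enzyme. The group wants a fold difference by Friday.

Does the night in galactose matter? It does when galactose switches on a polymerase gene inside the cells. The silenced promoter then faces the enzyme for generations, transcription leaks through, and protection looks far weaker than it was initially. For such strains I would regrow in raffinose, add galactose and sample early.

Here the polymerase came from a tube after harvest. The chromatin met it for ten minutes, however long the cells had spent in galactose. There was no opportunity for escape to build up during growth, so I can do the ordinary endpoint comparison.

1. I will treat all the RNA with DNase, because nuclear DNA carries the reporter and would amplify too.
2. I will make cDNA with random primers, since I cannot count on T7 products having poly(A) tails. Each sample also gets a reaction without reverse transcriptase.
3. I will quantify the reporter and a control RNA unaffected by Sir4, checking both primer pairs for efficiency.
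4. I will serially dilute RNA from an enzyme-treated sir4∆ reaction to find the lowest reporter level I can measure reliably.
5. For each preparation, I will calculate reporter/control and subtract the value for its partner without enzyme. This removes background transcripts, which I expect especially from derepressed HMR.
6. I will divide the mean corrected sir4∆ value by the mean corrected SIR+ value and show the spread among the three cultures. If SIR+ is undetectable or indistinguishable from background, I will give a lower bound.

Friday's report will describe this as repression of T7 transcription in isolated nuclei over ten minutes. It will not say whether the polymerase failed to bind or was stopped afterward, since RNA levels cannot separate those possibilities. No new cultures are needed.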